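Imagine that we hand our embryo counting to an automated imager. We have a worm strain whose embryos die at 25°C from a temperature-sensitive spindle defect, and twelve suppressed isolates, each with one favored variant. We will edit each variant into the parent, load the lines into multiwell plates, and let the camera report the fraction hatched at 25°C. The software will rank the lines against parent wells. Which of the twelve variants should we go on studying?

Crossing off the bottom of that ranking could cost you a correct gene. A variant can be essential for rescue in its original isolate and yet do almost nothing at the same temperature once rebuilt. We know this from a single C. elegans allele, so I can't tell you how many of our twelve to expect. We have to check.

Run the imager again slightly cooler, with parent wells in both runs, because the parent may also hatch better. Half a degree can expose clear rescue, although it is only a working value. Measure the temperature at the wells themselves. Compare each line with the parent at that temperature. If a variant lowers viability alone, compare instead with the product of the two single mutants' surviving fractions.

Lines that clearly rescue at 25°C pass, and those that do so only when cooler stay as partial suppressors. For the rest, restore the wild-type sequence in the original isolate and image it beside the unreverted isolate at 25°C. Keep the variants whose removal abolishes or clearly weakens rescue, and drop the others.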